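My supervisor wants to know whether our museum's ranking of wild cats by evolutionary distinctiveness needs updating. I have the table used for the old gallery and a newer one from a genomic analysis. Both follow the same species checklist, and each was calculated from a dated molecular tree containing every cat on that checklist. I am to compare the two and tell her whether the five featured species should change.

Could these tables disagree because of how gaps were filled? That happens when species absent from a tree receive scores based on their relatives. Depending on the rule used, those scores may be inflated or deflated, and an apparent change in rank may just be a poor guess being replaced. Reports on the size of that error conflict, so with such a table I would test it for the clade by recalculating on complete trees.

But both of these trees already hold every cat on the checklist. There were no gaps to fill, and the shared checklist also rules out changes caused by splitting species. A direct comparison will do.

I'll join the tables by name, plot old scores on the vertical axis against new ones on the horizontal, and add a 1:1 line. The median of log(old/new) will summarise any overall shift, which I can read as a difference in estimated dates or relationships. Then I'll sort each column and tell her which cats, if any, enter or leave the top five.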